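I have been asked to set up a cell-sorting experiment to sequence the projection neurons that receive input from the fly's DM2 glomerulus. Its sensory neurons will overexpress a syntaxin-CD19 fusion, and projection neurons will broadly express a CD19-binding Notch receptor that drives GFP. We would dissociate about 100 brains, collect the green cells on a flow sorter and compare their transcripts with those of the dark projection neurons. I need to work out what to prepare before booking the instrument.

Once I dissociate the brains, I lose the dendrites that tell me which glomerulus each green cell belongs to. That matters because overexpressed syntaxin fusions, like neurexin fusions, can label projection neurons of glomeruli the donors never enter. The sorter would put those cells in the same tube as real partners.

Why would a presynaptic fusion do that? My best guess is that some ligand sits outside synapses and triggers cells it merely touches, with a larger amount of active ligand as the runner-up explanation. Staining will show me where the protein goes, but it cannot clear the construct, since even a fusion that reaches active zones can label non-partners. Nor can I borrow another group's verdict, as results vary from lab to lab. I need a pilot in intact brains.

1. I will drive the syntaxin fusion in DM2 sensory neurons, with synaptobrevin and syndecan fusions in separate crosses. Those two restrict uniglomerular labeling to donor glomeruli, although they sometimes miss one completely.
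2. I will express the receptor broadly in projection neurons, using the neuroligin intracellular domain, and raise driverless controls.
3. I will image 10–20 lobes per ligand and count green uniglomerular neurons with dendrites in DM2 and elsewhere. The second count, compared with the controls, is the one that decides specificity.
4. If it exceeds background, I will change domain or try less ligand, then retest.
5. If expected partners stay dark, I will stain for the receptor, add a second ligand copy and recheck the other glomeruli.

This pilot cannot expose nonsynaptic labeling within DM2, so any unexpected cell type remains a candidate until electron microscopy or paired recordings support it. I will book the sorter only when one ligand labels DM2's known partners and leaves the other glomeruli at background.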